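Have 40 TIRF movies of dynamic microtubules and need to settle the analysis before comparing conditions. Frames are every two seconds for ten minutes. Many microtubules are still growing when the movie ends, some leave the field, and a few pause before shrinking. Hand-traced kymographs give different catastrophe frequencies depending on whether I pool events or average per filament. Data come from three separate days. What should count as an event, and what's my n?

Count a catastrophe as a switch from growth to sustained shortening, with or without an intervening pause. Your n for comparing conditions is three independent days, with filament and event counts reported alongside.

Fix the thresholds first, then trace blind. A reasonable start is a loss of at least 0.5 µm for shortening, and no resolvable length change for 30 seconds for a pause, adjusted to your noise and growth speed. A pause followed by shrinking is one event, while one followed by regrowth is none. Analyse plus and minus ends separately.

For each day and condition, divide total catastrophes by total observed growth time. Filaments that leave the field or outlast the movie contribute their visible growth time, with no event at the end. Dropping them inflates the frequency, and averaging per filament overweights short tracks, which probably explains your discrepancy. Exclude pause time consistently, and check that including it doesn't change the conclusion.

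Plot the three daily values and, if conditions ran side by side, use a paired t-test on their logarithms. Around 100 events per estimate gives 10% counting error.

Catastrophe risk rises with microtubule age, so also compare Kaplan-Meier curves for growth episodes whose start you saw, censoring the unfinished ones. If the difference is marginal, more days will help more than more movies.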